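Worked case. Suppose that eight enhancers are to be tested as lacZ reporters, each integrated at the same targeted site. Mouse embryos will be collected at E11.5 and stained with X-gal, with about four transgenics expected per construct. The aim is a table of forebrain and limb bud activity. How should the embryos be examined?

Assigning a stain to an organ requires that it be visible there and distinguishable from stain next door. Surface inspection can fail when a tissue is dark and crowded against another. The E11.5 liver is such a case: its activity can be missed, probably owing to its blood colour and its position under the heart, so a negative call needs sections prepared without xylene.

This table, however, concerns only forebrain and limb buds. Both are pale and in plain view, and ordinary whole-mount scoring suits them.

Photograph the intact embryos and score each structure. Call an enhancer active where at least two independent embryos agree, and report positive over scorable counts with the examination method. Routine sectioning is unnecessary.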